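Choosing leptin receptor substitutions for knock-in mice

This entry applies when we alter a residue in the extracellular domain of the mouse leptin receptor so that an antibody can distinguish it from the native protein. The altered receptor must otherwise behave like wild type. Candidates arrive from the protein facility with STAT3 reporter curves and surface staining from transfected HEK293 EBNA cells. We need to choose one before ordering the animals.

1. Treat the facility's passes as provisional. Production cells can display a faulty receptor and signal through it normally, possibly because they fold it better than mouse tissues would.

2. Retest every shortlisted candidate in a hypothalamic line and an unrelated non-production line. This step matters most, since more replicates in the original cells would repeat any bias.

3. Include wild type, empty vector, neutral substitutions, a binding mutant and, where available, a mild folding mutant. Replace any host that passes the folding mutant. Binding mutants can fail even in forgiving cells, so they cannot expose this weakness.

4. Use the same constructs, reporter and timing, with DNA below saturation, so that assay differences do not mimic host differences. Stain for surface receptor in each line.

5. After correcting for transfection, score (candidate − empty vector)/(wild type − empty vector) within each line, because backgrounds differ.

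6. Order mice only for a candidate that scores with the neutral controls in both lines. Masking is thinly documented and its frequency is unknown, but this check costs far less than an unusable colony.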